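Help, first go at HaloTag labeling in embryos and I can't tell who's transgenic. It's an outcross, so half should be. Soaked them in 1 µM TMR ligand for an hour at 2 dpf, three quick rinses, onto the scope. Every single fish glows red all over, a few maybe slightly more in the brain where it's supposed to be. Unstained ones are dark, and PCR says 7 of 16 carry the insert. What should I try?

Most likely you're seeing unbound ligand, since three quick rinses won't clear it from tissue. Dark unstained fish rule out autofluorescence, and 7 of 16 fits your cross.

Move them into a full dish of fresh embryo medium at 28.5°C in the dark, change it three or four times over two hours, and look again then and the next morning. The label is covalent, so real signal should persist as background fades. Judge the brain, since yolk and gut tend to retain dye, and shorten the exposure until nothing saturates.

If everyone still glows, the next suspect is too much ligand. Compare 100 nM, 250 nM and 1 µM for an hour, each with the long wash. Include stained wild types, which are your most useful control: if they stay bright, background is still the problem.

If wild types clear but carriers look no different, suspect weak expression. Image fish individually before genotyping, then check whether the brighter brains match the PCR positives. If they don't, try a stage when the promoter is stronger or another founder's offspring, and check expression by RT-PCR or anti-HaloTag staining.

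Should TMR remain messy, try JF635 HaloTag ligand if you have a far-red channel. It fluoresces much more strongly once bound, so washing matters less.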